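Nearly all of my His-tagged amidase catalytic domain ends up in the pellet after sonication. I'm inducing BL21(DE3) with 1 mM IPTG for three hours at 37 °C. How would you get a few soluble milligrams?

Induce colder and more gently, since fast expression at 37 °C often outruns folding. Grow to an OD600 of about 0.6, cool the flask for 20 minutes, add 0.1 mM IPTG and shake for 16 to 20 hours at 18 °C. Even a modest soluble fraction can give a few milligrams from two litres.

Lyse in 50 mM Tris pH 8, 300 mM NaCl, 10% glycerol and 10 mM imidazole, sonicating in short pulses on ice. Try 50 mL first, and run equivalent amounts of total, soluble and pellet fractions alongside a small nickel bead pulldown, which reveals protein too faint to see in the lysate.

If it stays in the pellet, work through these in order:

1. Check lysis. Abundant host bands in the pellet or intact cells under the microscope mean you need lysozyme and more sonication.
2. Revisit the domain boundaries. Compare your construct with an AlphaFold model, since cutting a helix or exposing a buried surface can defeat any induction conditions. Try two or three different endpoints and the full protein without its signal peptide.
3. Supply what the fold needs. Many amidases bind zinc, so try 50 µM zinc sulfate in the medium if yours does. Use SHuffle cells if you expect disulfides.
4. Add a cleavable N-terminal MBP or SUMO fusion. MBP is my first choice, but confirm that the domain stays soluble after cleavage.

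The fallback is refolding. Wash the inclusion bodies with 1% Triton X-100, dissolve them in 6 M guanidine hydrochloride and purify on nickel under denaturing conditions. Dilute dropwise to below 0.1 mg/mL in cold buffer containing 0.4 M arginine, plus a little zinc if needed, then dialyse.

Whichever route works, finish with size exclusion and an activity assay on peptidoglycan. Keep EDTA away from a zinc enzyme, and remember that an isolated catalytic domain may be only weakly active without its wall-binding partner.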